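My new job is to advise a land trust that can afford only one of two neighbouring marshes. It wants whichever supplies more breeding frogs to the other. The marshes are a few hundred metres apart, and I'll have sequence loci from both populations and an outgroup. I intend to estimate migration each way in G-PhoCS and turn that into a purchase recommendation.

The purchase hangs on direction, and marshes this close could exchange plenty of frogs. In Heliconius butterflies and simulated populations, repeated G-PhoCS runs give conflicting amounts and directions once effective migrants per generation, Nm, pass about 1. Whether frog data behave identically is unproven, but a single posterior could point the trust to a marsh chosen by my random seed. I'll begin by checking for that.

First, I'll run the same data and model three times, changing only the seed.

Second, I'll convert each run separately. Nm(east to west) = M(east to west) × θ(west) / 4, where M is the mutation-scaled migration rate and θ is the mutation-scaled size of the receiving population. The reverse uses the reverse rate and θ(east). Pooling the runs would hide the disagreement I'm looking for.

Third, I'll lay the six values side by side. If they agree and sit below about 1, I can give directions and credible intervals in the ordinary way.

Fourth, if they're higher, I need more than agreement before naming a source. I'll simulate data matching my loci, samples and population history, with one-way migration in one set and equal migration in another, and analyse them with my real settings. The first must return the right direction, and the second must show no false imbalance.

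Fifth, I'll see whether near-zero FST or a site-frequency-spectrum model corroborates heavy exchange. That conclusion can survive even when the direction doesn't. Should the trust want one figure, I can supply the highest Nm, clearly described as the maximum across runs.

If migration is high and either the replicates or the simulations fail, my report will say that the marshes are strongly connected genetically, with the precise amount and direction unresolved. I'll then recommend choosing on habitat quality and field evidence of breeding.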